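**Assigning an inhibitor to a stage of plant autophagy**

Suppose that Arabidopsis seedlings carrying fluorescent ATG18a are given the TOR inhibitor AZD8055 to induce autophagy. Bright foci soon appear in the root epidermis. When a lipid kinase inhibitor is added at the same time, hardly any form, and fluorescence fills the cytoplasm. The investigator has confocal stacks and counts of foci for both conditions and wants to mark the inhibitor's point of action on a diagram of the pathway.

Diffuse fluorescence can come from protein that is still bound to membranes. A protein may even accumulate there without forming foci, provided each structure holds too few molecules to stand out. Images can thus make failed expansion look like failed recruitment, and assigning the stage requires fractionation.

1. Prepare uninduced, induced plus vehicle, and induced plus inhibitor roots. Keep the line, dose and timing used for microscopy, so that blots and images describe the same state.
2. Homogenize in cold sucrose buffer without detergent. Clear twice at 1,600 × g for 15 minutes, reserve some lysate, and centrifuge the rest at 137,000 × g for 20 minutes.
3. Immunoblot lysate, supernatant and pellet for ATG18a and ATG12–ATG5. The lysate shows whether abundance or conjugation has changed.
4. Confirm that PIP2;7 sediments and UGPase stays soluble. Within each experiment, calculate relative membrane association as (target/PIP2;7 in the inhibitor pellet) ÷ (target/PIP2;7 in the vehicle pellet).
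5. Measure ATG8–PE separately on a 13% gel containing 6 M urea, identifying it as the band missing from an atg5 null. Sample at about 30 minutes, before turnover lowers it. A time course with and without concanamycin A helps distinguish production from degradation.

Read the two measurements together. Association well below 1, with steady totals, supports defective recruitment or retention. Association near or above 1, with reduced ATG8–PE, suggests a block after binding and at or before lipidation. If neither falls, suspect an assembly defect that spares lipidation. Initiation could still be abnormal, since Arabidopsis can lipidate ATG8 without ATG13 or ATG9.

The pellet contains many membranes and possibly aggregates, so stalled phagophores remain an inference. Test aggregation by flotation and location by immunoelectron microscopy. Because inhibitors can have other targets, also check viability, verify lipid depletion with a reporter, and seek genetic confirmation.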